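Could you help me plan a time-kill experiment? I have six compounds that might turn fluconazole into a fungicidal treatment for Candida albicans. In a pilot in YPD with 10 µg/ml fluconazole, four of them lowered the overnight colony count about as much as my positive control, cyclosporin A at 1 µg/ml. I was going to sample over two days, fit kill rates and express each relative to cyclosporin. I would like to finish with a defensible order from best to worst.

Run the experiment to 72 h and rank on the viable counts at that time. Fluconazole plus cyclosporin A can kill well on the first day and be growing again by the third, while a partner that matches it early holds counts at the detection limit. Kill rates cannot tell these apart, and stopping at 48 h may miss the recovery.

1. Read your strain's fluconazole minimum inhibitory concentration at 24 and 72 h. A rise of more than twofold indicates tolerance, the slow growth you want to abolish. Without it, this comparison may tell you little.
2. Start replicate cultures near 10⁵ colony-forming units (CFU) per ml, including untreated and single-drug controls. Keep cyclosporin as an early benchmark only, and consider fluconazole plus 15 µg/ml brefeldin A for sustained killing.
3. Sample at 0, 24, 48 and 72 h, even from tubes that look clear.
4. Wash the cells and spread them on drug-free agar. Include 100 µl undiluted, for a limit of 10 CFU/ml, and keep a wide dilution series late so that regrowth remains countable.
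5. Rank by net kill, log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h). Three logs is conventionally fungicidal.
6. Report rebound, log₁₀(CFU at 72 h) − log₁₀(lowest CFU), against replicate variation. List 24 h killing separately.
7. Call undetectable combinations tied, and try larger plated volumes or lower partner doses to separate them. Continue longer if changing counts could alter the order.
8. Confirm the leaders in a 72 h dose matrix. Resuspend the wells, spot 2 µl on drug-free agar and incubate for 24–48 h. Blank spots support killing but can miss sparse survivors.

The evidence for regrowth is narrow and its cause is unsettled, so watch what your own cyclosporin cultures do. Empty plates establish neither sterility nor efficacy in animals.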